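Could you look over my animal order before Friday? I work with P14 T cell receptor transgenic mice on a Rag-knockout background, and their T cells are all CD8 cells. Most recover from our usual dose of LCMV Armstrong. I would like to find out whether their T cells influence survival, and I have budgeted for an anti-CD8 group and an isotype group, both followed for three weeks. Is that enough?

Order the two groups you planned. Separate and combined depletions are needed when both subsets are present, because the one left behind may cause damage that disappears when both go. Findings on that vary, so check with four arms if you move to ordinary mice. Your animals have no CD4 T cells, so anti-CD8 already removes the whole compartment.

Confirm that the cells are gone from infected tissue, keep them depleted, and compare survival by log-rank test. Before concluding that they are dispensable, examine the confidence interval, daily weights and virus remaining in survivors at week three.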